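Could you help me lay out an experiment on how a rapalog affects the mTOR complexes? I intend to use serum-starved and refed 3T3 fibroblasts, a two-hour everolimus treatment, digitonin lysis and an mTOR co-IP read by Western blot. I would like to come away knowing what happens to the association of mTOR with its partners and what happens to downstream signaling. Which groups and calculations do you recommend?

In this kind of co-IP, everolimus reduces the recovery of both Raptor and Rictor, even though AKT S473 stays phosphorylated. Plan to measure both as responses, because treating Rictor as a fixed control would shrink the apparent effect on Raptor.

Set up starved, refed vehicle and refed drug groups. Starve for 12 hours, add 40 nM everolimus at hour 11, and keep it present through one hour of refeeding. Feeding alone increases Rictor recovery by nearly a third, so the starved group tells you whether the drug prevents that gain or pushes recovery below baseline.

Lyse in 1% digitonin, save inputs, and precipitate mTOR. Probe both fractions for mTOR, Raptor and Rictor, and probe the inputs for phospho-S6 and phospho-AKT S473.

The essential calculation is each partner's signal over precipitated mTOR, with the drug value then divided by the refed vehicle value. Should mTOR fade in step with its partners, look into capture and extraction.

Present those ratios as your answer on recoverable association, and present the phospho-blots as your answer on signaling.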